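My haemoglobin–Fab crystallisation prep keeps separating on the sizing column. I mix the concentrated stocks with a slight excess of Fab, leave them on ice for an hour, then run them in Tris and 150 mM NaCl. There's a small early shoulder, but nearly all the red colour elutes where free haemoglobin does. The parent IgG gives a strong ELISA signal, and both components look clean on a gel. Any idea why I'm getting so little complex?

I suspect the antibody prefers plate-bound haemoglobin, which partly unfolds on plastic. Alternatively, the IgG's avidity may hide a weak Fab, or digestion may have damaged it.

Try a competition ELISA with your crystallisation haemoglobin in solution. If it doesn't compete, you probably need another antibody. If it does, measure Fab binding by BLI or ITC, and remake the Fab if it's inactive.

Micromolar complexes can separate on the column, so for weak binding, skip that step and set trays directly with about 1.2 Fabs per epitope. Check that your excess allows for two epitopes per tetramer.

Also run the shoulder and red peak on a gel. Both proteins in the shoulder would suggest some real complex.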